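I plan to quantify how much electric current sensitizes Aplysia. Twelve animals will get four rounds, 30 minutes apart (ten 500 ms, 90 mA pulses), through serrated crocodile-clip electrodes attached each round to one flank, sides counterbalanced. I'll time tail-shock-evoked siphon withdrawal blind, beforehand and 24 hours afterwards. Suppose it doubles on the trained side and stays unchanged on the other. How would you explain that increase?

Attributing sensitization to current assumes that the electrode contact is itself innocuous. That is reasonable for a smooth electrode held lightly against the animal, and crocodile clips work well on wires and other hard objects that feel nothing. An Aplysia flank, however, is soft, unprotected tissue supplied with mechanical nociceptors. Spring-loaded teeth will pinch it and may tear it, especially as the animal contracts during a shock.

Pinching and injury are themselves sensitizing stimuli in Aplysia. They recruit the same serotonergic modulation as shock, and injury can leave sensory neurons hyperexcitable for days. Four attachments 30 minutes apart also reproduce the spaced schedule that favours long-term memory. To distort the estimate, the clips would need to produce only a modest part of the change: a 25% increase from clipping alone would be a quarter of the observed gain. Repeated crushing could plausibly do that or more, although 90 mA trains are strong enough that the current probably contributes substantially.

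Ordinary handling is a much smaller concern. It is mild and involves the whole animal, so the unchanged opposite side argues against it, as it does against general drift. That comparison cannot exclude the pinch, which is delivered to the same side, at the same times, as the current. Blinding and counterbalancing do not separate them either.

The doubling would therefore show lateralized long-term sensitization from clipping plus shock, probably expressed through increased sensory neuron excitability and synaptic strength on that side. It would not quantify the effect of current, and the shares cannot be determined without a test. A separate group should receive identical clip attachments with no current. Better still, the shocks should be delivered through a smooth, lightly applied electrode with a matching no-current sham, because injury and shock need not add linearly.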